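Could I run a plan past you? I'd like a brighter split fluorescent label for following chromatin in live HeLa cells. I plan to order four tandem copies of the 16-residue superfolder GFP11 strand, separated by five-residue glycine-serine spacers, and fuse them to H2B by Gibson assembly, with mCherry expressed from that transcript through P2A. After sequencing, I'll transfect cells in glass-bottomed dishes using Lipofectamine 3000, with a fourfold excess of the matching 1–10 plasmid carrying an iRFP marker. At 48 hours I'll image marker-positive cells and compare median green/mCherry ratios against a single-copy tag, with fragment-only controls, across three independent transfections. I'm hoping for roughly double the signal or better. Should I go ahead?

The first question is whether four closely spaced GFP11 strands can each recruit a GFP1–10 partner. Each strand completes a separate barrel, and the flexible spacers, together with the ends of the strand, should let neighbouring barrels splay apart. The chromophores are buried, so strong self-quenching is unlikely. Some crowding is possible, but doubling the signal requires only about half the occupancy per site achieved by the single tag.

A shortage of GFP1–10 could also compress the difference. A fourfold plasmid excess does not guarantee a fourfold protein excess, but it pushes supply in the right direction, and iRFP identifies cells that received the partner. Complementation is effectively irreversible, H2B is long-lived, and 48 hours allows ample time for assembly and maturation.

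Normalization would mislead if mCherry behaved differently between constructs. Both use the same P2A arrangement, so incomplete skipping and the different lifetimes of histone and free mCherry should affect them similarly. If the array destabilized H2B, the lower ratio would reflect a real loss of useful signal. The bulkier tag might hinder incorporation into chromatin, but H2B generally tolerates large terminal fusions, and obvious aggregation or failure to label mitotic chromosomes would appear in the planned images.

Finally, repeated DNA can complicate synthesis and assembly. This array is only roughly 240 base pairs long, Gibson joining depends on the overlaps at its ends, and sequencing will reveal any lost copies. The fragment-only controls cover background fluorescence.

None of these risks is strong enough to justify a change, so go ahead as planned. The comparison is very likely to be interpretable, and a doubling is reasonably likely, although the gain may fall short of fourfold.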